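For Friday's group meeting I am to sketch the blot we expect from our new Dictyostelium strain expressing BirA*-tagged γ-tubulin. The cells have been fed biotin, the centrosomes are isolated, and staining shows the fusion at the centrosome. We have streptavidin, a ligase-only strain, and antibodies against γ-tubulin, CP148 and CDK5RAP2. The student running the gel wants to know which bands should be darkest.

These bands arise when the ligase releases activated biotin, which attaches to proteins within roughly 10 nm. Signal is approximately nearby amount × proximity factor × ability to accept biotin. Distance alone would have me draw the fusion darkest, endogenous γ-tubulin next, and the scaffolds last. But Dictyostelium γ-tubulin accepts biotin poorly, even when it carries the ligase.

My sketch will therefore show strong CDK5RAP2 and CP148 bands, a weak fusion band, and little or nothing at endogenous γ-tubulin. The evidence is qualitative, so I will give no ratios. I will also mark the natural carboxylase pair near 77 and 80 kDa, which persists in centrosome preparations and must not be mistaken for the fusion.

To check the prediction, the student should run the ligase-only control and cut a broad sample blot into strips for streptavidin and each antibody. Once realigned, a γ-tubulin antibody band without matching streptavidin signal means present but not detectably labeled. We should troubleshoot expression, ligase activity and biotin supply if nothing rises above background.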